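An effect that fades while an experiment continues will be underestimated by a late measurement. Monkey blood cells, for example, begin making interferon-alpha soon after exposure to inactivated virus. Staining detects only what is retained once secretion has been blocked. If the block comes late, a species with a short response can appear deficient, because duration has been confused with strength.

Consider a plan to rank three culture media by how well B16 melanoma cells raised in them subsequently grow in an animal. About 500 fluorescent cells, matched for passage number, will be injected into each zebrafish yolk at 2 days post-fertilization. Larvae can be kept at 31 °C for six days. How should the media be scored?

This ranking also compares responses that may differ in both size and duration. The media correspond to the monkey species, and a last-day image to the delayed block. Culture history can shift day-3 burden from about 170% to 250% of its initial value, yet grafts of either size can fall sharply by day 4. Dexamethasone prevents the fall, implicating host immunity without proving it. A late score might therefore favor the medium whose cells linger over the one whose cells expand most.

The score should be chosen from a pilot, because laboratories obtain different curves: yolk burden may increase, remain unchanged or decrease, even for cells that grow well in other locations. Inject each culture into yolk and, in separate larvae, the perivitelline space. Image daily and calculate burden, B, as projected area multiplied by mean intensity. Where there is a peak, fix that day for the main experiment, rank growth by B(peak)/B(0), and report persistence separately as B(final)/B(peak). Where there is none, rank by B(final)/B(0).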